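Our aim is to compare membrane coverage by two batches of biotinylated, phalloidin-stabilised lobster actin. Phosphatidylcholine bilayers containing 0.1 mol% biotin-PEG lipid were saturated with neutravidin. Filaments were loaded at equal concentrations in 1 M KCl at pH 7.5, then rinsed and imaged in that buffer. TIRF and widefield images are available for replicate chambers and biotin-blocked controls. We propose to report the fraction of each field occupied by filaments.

The comparison will proceed as proposed. High salt undermines loading when capture relies on positively charged avidin attracting negatively charged actin. These chambers use neutravidin, which is close to neutral and captures filaments well at 1 M KCl, so the buffer needs no change.

We will apply one intensity threshold throughout, measure the area fraction occupied by stationary filaments, and average fields within each chamber. Batches will be compared using chambers as replicates. Coverage in the blocked controls will be reported alongside, as the routine check that attachment depends on biotin.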